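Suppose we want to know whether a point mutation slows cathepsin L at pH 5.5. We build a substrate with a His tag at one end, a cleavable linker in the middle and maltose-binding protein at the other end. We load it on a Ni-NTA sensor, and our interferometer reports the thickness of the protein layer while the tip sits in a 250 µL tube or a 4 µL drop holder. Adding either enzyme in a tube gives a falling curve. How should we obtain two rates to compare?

A falling curve records all the protein leaving the sensor, whether or not anything cut it. At this pH the tag binds weakly, and a tube lets a few percent of the substrate escape each minute. That inflates both rates and makes a slow mutant look healthier than it is.

Now put the same tip in 4 µL. The trace levels off. We think escaped molecules stay close enough to bind again, although that explanation is untested. The untagged product still departs.

So after loading, use the tube for one job, a 60-second wash to clear excess substrate. Follow it with 30 seconds in a drop of buffer, which halts the decline and gets the vessel shift out of the way. Then exchange that drop for a drop of enzyme. Your rate is the negative slope over roughly seconds 2 to 10, minus any blank slope expressed the same way. Expect that blank, run in a drop, to be flat whatever the tube did. Experience here is narrow, so verify it in your own buffer.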